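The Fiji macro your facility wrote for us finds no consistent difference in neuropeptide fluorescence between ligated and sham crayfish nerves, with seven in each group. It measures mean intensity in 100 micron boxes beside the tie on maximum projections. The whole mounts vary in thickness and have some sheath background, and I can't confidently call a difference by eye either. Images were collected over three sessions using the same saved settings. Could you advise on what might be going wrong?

My best bet is that the measurement is hiding any accumulation. Peptide often piles up in a few swollen axons right against the tie, so a box mean dilutes it, while maximum projections exaggerate sheath background and thickness differences. Since you can't see it by eye either, the ligation may also have produced little buildup.

Start by scrolling through the raw slices of three ligated nerves and three shams. Look for swollen, bright axons ending at the knot, and check that the boxes actually cover them. Also check saturation, which would flatten a real difference.

If swellings are present, reanalyze blind to treatment. Outline the nerve core, exclude sheath slices, subtract background and make average projections over a matched depth. Plot intensity in 20 micron bins for about a millimeter on each side of the tie, keeping the sides separate. Divide by a distant stretch of the same nerve, and compare one ratio per side per animal, using a fixed window. Plot these by session too, since saved settings don't guarantee constant laser output.

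If axons stain only near the surface, suspect antibody penetration. Desheath the next batch and use 0.5 to 1% Triton with two to three days in primary at 4°C, or cut 15 to 20 micron longitudinal cryosections.

If well stained axons run straight through the knot, the tie was too loose. Use fine silk or nylon, tightened until the nerve is clearly pinched. If they stop without swelling, the interval was probably too short, so try 24 and 48 hours. If no axons stain convincingly, test the antibody on a ganglion known to contain the peptide.

Should the profiles stay flat despite good staining and tight ties, there may be little transport in this nerve. Sectioning a few of your existing samples is the cheapest last check before using more animals.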